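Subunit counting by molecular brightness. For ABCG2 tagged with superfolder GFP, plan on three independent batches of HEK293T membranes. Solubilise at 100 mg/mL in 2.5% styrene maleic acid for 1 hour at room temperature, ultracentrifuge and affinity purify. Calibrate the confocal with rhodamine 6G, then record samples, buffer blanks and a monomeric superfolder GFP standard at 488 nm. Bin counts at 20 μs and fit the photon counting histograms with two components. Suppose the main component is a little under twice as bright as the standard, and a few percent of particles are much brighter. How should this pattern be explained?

I start from the fact that ABCG2 is a half transporter, which needs two chains to form its ATP sites and substrate cavity. With one GFP per chain, a dimer should be up to twice as bright as the standard. Some GFPs will be immature or dark, so some dimers will show only one. If roughly 80 to 90 percent are fluorescent, I get an apparent brightness of about 1.8 to 1.9 times the monomer.

Could the polymer have created that number by splitting complexes or trapping neighbours together? The dimer has an extensive buried interface, and styrene maleic acid mainly cuts through the surrounding lipid. Widespread splitting would also pull the main brightness towards one. Chance capture would need to put exactly two unrelated chains in most particles, whereas I would expect it to give many singles and a tail of higher counts. A disc roughly 10 nm across suits one dimer with some lipid. Loose contacts between dimers could be lost during extraction, but that wouldn't change the count for the core unit.

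I also wonder whether the comparison with free GFP is fair, since a molecule that moves appreciably during a bin looks dimmer. Free GFP takes roughly 100 μs or more to cross a confocal spot, and the particles take several times longer. With 20 μs bins, the resulting bias is several percent at most, far too little to make a monomer look double.

I would read the main component as ABCG2 dimers, one per particle, with the small shortfall explained by nonfluorescent GFP. The few much brighter particles are most likely aggregates, clustered discs or larger membrane fragments carrying several dimers, and the second fit component keeps them from inflating the main estimate. They aren't good evidence for a defined higher oligomer in cells. The purified transporter is predominantly dimeric.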